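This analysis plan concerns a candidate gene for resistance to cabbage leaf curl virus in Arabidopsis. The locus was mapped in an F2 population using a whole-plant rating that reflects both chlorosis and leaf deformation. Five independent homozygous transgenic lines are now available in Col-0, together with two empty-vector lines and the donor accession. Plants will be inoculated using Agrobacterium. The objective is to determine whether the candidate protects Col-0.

Outcomes. Chlorosis and deformation will be separate outcomes, with no sum or maximum calculated. A single gene can suppress one symptom and reduce virus tenfold or more while barely affecting another, which would then dominate the whole-plant rating. Any other prominent symptom will also receive its own score.

Expectations. We will review the F2 ratings by genotype beforehand. Resistant homozygotes with more disease than the donor will predict incomplete protection, and intermediate heterozygotes will suggest a dosage effect.

Scoring. An assessor unaware of genotype will compare ten plants per line with matched mocks of that line. Grades will be 1 for absent, 2 for faint, 3 for clear on two or more leaves, 4 for widespread and 5 for severe throughout. Because differences may be temporary, assessments will fall at 10, 14 and 28 days, adjusted to disease development in controls.

Statistics. Each line will be compared with empty-vector controls by Mann–Whitney tests for each symptom and date, with Holm adjustment across all tests.

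Viral load. Viral DNA in young tissue will be measured by qPCR and normalised to a host gene. Fold reduction will equal control load divided by line load. We will plot each symptom against load, since uneven symptom relief rests on evidence from one system and we cannot assume which will respond.

Decision. Resistance requires reproducibly lower load and a reduction in at least one symptom in independent lines. Matching the donor is not required. Persistent symptoms will be reported as incomplete protection, and relief without lower load as possible tolerance. Any symptom selected after inspecting the data will be declared in advance for the repeat.

Verification. Positive findings will be confirmed by bombardment to exclude interference with bacterial delivery. Before accepting a negative finding, we will check splicing and protein accumulation, because abundant transcript does not guarantee active protein.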